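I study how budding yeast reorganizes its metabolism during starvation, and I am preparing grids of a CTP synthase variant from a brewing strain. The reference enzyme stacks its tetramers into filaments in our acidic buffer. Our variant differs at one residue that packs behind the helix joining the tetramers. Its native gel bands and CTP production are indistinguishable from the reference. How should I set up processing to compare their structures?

Prepare for loose tetramers. A residue that braces the joining helix counts as part of the interface. Your assays cannot vouch for assembly, because tetramers can make CTP on their own and bands in a gel do not demonstrate long polymers on a grid. Tracing alone could overlook most of your protein.

Melt both proteins in the acidic buffer, and subtract the reference's melting temperature from the variant's. A negative value strengthens the warning, though it could also reflect a less stable domain.

Start with blobs the size of one tetramer and a box 1.5–2 times its longest dimension. Make a second, larger pick for stacked pairs, and leave helical symmetry off.

Then look at raw images and reference-free classes beside those of the reference enzyme, frozen at equal concentration and in identical buffer. Repeat for each nucleotide condition after checking solubility. Bring in tracing wherever filaments are visible. The precedent is preliminary and comes from a human enzyme, so your own screening has the final word.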